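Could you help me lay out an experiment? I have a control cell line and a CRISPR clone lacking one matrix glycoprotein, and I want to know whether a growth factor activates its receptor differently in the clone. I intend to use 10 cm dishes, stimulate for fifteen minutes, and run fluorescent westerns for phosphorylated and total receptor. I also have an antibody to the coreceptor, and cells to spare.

Use those spare cells to measure surface receptor, because your westerns will also count receptor that the growth factor never meets. Cultured myotubes deficient in the matrix protein ColQ carry a normal amount of MuSK, with around 40% less of it exposed. Their phospho/total after agrin appears normal, although the figure per surface receptor is markedly raised. It isn't established that this extends to other matrix proteins or receptors, but the check belongs in your design by default.

1. Plate additional dishes of both lines alongside the main set. Withhold growth factor from these, as activation can drive receptor inward.
2. Label the intact cells with a membrane-impermeable biotinylation reagent, lyse, save some input, and capture the rest with streptavidin.
3. Blot the captured receptor and coreceptor, using transferrin receptor as the loading control. Measure total receptor in the input.
4. Compare surface/total between the lines. If the fractions agree within error, phospho/total is adequate.
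5. If they differ and totals are equal, calculate (phospho/total) ÷ surface level, with each expressed relative to control.

Treat that quotient as an index, and build your figure with three panels: overall phosphorylation, surface receptor, and phosphorylation per surface receptor.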